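Crystallographers naturally expect a crystal to contain whatever they dissolved. Today's reading says otherwise: given weeks in aqueous ethanol, even an aromatic trifluoromethyl group can occasionally turn into a carboxylic acid. The mechanism is unsettled, but I see the broader risk in assuming that something stays inert throughout a long wait.

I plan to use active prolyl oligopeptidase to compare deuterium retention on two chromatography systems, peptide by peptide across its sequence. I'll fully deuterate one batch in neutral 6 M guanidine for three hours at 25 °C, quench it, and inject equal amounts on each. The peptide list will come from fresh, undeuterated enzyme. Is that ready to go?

My peptide list is like the chemist's formula: it describes what went in before the wait. If the protease cuts itself meanwhile, listed peptides will be missing, and I might blame chromatographic recovery.

There is qualitative evidence that this enzyme does so even in 6 M guanidine, though it favours short substrates, losing peptides with proline and alanine. I need two batches, then. One gets tight-binding inhibitor before guanidine, provisionally a 13-fold excess for 30 minutes, followed by an activity check. The other gets just solvent, as covalent inhibition can obscure the catalytic peptide. I'll run both on each system and read the vulnerable peptides from the inhibited batch.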